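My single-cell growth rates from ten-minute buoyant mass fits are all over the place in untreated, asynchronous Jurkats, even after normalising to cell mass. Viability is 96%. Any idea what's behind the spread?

My best bet is that ten minutes is too short, so you're mostly fitting measurement noise. A 50 pg Jurkat doubling daily gains only about 0.25 pg in that time. With one reading a minute and 0.1 pg of noise, the slope is uncertain by about 0.7 pg/h, nearly half the growth rate. Normalising to mass can't remove that.

I'd work through the causes in this order.

1. To test for fit noise, run a fixed cell or a bead of similar buoyant mass for an hour and analyse it in ten-minute pieces. If those slopes scatter as widely as your live ones, lengthen the window. At the same sampling rate, 30 minutes cuts random slope error about fivefold.

2. Real cell cycle differences survive mass normalisation, and growth slows sharply around metaphase and anaphase. Mitotic cells are only a few percent of the culture, though, so they would explain occasional outliers better than a broad spread. Plot specific rate against mass, and add a FUCCI reporter if you need staging.

3. Temperature or medium drift shows up as rates that track run order or baseline frequency. Equilibrate the medium, close the enclosure, and use identical medium in every reservoir.

4. Culture condition and handling can alter growth while viability stays high. Suspect these if rates differ by day or fall with time out of the incubator. Keep cultures at about 0.2 to 0.8 million cells per mL, load fresh aliquots every 30 to 60 minutes, and test for mycoplasma.

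The most useful single experiment is to follow a dozen cells for an hour each. If their ten-minute slopes bounce around but the hourly rates converge on roughly 3% per hour, noise is the likely answer. If each cell stays consistently fast or slow while the control stays flat, the spread is biological and worth reporting. If you can't afford longer traces, compare population means, which can be sound even when individual slopes aren't.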